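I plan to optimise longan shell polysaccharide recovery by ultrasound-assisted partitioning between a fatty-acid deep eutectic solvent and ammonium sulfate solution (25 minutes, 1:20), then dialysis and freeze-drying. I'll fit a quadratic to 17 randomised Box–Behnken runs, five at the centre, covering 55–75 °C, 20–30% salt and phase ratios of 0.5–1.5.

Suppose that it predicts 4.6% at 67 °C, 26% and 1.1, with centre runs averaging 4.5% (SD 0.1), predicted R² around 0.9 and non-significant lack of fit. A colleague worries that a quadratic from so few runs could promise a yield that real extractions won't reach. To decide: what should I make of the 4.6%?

The 4.6% is a credible estimate, and real extractions at those settings should give roughly 4.5–4.7%.

Seventeen runs is the standard three-factor Box–Behnken design, fitting ten coefficients with seven residual degrees of freedom. Overpromising would be a concern if the optimum lay near an edge or well above any measured yield. Here, 67 °C, 26% salt and a ratio of 1.1 are each only a fifth of the way from the centre to the upper limit. Five real extractions at that centre already average 4.5%, so the model is claiming just 0.1 percentage point more, equal to one run's standard deviation. The predicted R² of about 0.9 shows that it predicts omitted runs well, and the lack-of-fit test gives no sign that the quadratic shape is inadequate.

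The gain over the centre is too small to count as a demonstrated improvement, and suggests that small deviations from these settings will cost little. I will adopt the predicted conditions, run the usual confirmation in triplicate, and report the measured mean beside the prediction.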